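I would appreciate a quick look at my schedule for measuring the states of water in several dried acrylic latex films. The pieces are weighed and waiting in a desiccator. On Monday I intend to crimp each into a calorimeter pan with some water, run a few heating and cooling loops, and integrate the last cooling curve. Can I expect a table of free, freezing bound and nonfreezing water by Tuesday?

Tuesday's table would probably show no freezing bound water, and total bound water could be as little as half its soaked value. Water seems to need days to enter a dried film, and a few loops last only hours. Use Monday to put the weighed pieces into excess deionized water, then crimp and scan them the following Monday. Weigh spare pieces daily, and quote the soak time if they are still gaining. Should the cooling signal near −45 °C remain absent, allow more soaking before entering a zero.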